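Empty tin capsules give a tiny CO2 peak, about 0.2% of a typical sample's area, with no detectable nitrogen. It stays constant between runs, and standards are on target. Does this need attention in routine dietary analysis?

No, that is a normal blank, usually from trace carbon on the tin. Even if it differed from your sample by 20‰, a 0.2% contribution would shift δ13C by only 0.04‰, below typical precision of 0.1 to 0.2‰. Keep running a couple of blanks per batch and match standards to samples in carbon amount.

I'd only revisit it in two situations:

- If you run samples around a tenth of your usual size, the shift could approach 0.4‰, so apply a mass balance blank correction or use solvent-rinsed capsules.
- If the peak grows, run a cycle without a capsule. A peak that disappears points to the tins or handling, while one that persists suggests carryover or the instrument.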